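In one engineered mouse line, DNA inserted to allow later deletion of the Atf4 gene damages a splice site. Control mice carrying two such copies already lack the protein, so deleting the gene seems to change nothing. Only true wild types expose the loss. Agreement between groups can mean that both have been affected.

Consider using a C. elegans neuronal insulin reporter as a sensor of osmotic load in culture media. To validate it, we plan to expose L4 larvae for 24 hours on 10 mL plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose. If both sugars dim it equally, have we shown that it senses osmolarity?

Again the inference depends on a control lacking the activity under study, and shared activity would be invisible between the pair. L-glucose corresponds to the supposedly harmless insertion: it lowers this reporter in its own right. We could therefore adopt a glucose-responsive strain as an osmometer. Water reveals the change, as wild-type mice do, but cannot explain it, because it lacks both the sugar and the osmotic load.

Equal responses to the two glucoses do not establish osmolarity. Include sorbitol at 40 mM, from 400 µL of 1 M stock per plate, and contrast each glucose with it. An osmotic sensor should respond to all three solutes alike. Here, expect sorbitol to stay near water, and reject the sensor if it does.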